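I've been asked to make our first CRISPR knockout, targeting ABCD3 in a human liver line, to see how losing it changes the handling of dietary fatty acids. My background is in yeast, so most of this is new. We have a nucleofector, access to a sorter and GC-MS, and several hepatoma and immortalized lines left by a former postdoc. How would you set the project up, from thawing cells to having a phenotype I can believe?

I'd nucleofect Cas9 protein with synthetic guides into HepG2 or Huh7, then build the case on independent clones and a rescue. Allow three to four months.

Check the inherited lines first. If one is the SV40 large T-immortalized line called IHH, skip it: unless your stock tests otherwise, assume it lacks the import receptor PEX7 and already oxidizes phytanic acid poorly. Thaw two, test for mycoplasma, authenticate by STR profiling and blot for ABCD3 (also called PMP70). Confirm punctate catalase and processed peroxisomal thiolase, since an existing import defect could mask your phenotype and catalase alone misses PEX7 loss. Choose the healthy line that clones best.

Design three guides against early shared coding exons. Start with 200,000 cells, 40 pmol Cas9 and 100 pmol guide per 20 µL reaction, using the manufacturer's program and a non-targeting control. After three days, Sanger sequence and estimate editing with ICE or TIDE. Freeze some of the best two pools and sort single cells into three 96-well plates each, using 50% conditioned medium to help survival. Colonies take three to four weeks.

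Keep three knockouts spanning both guides, plus three control clones. These lines are aneuploid, so confirm that every allele is disrupted by amplicon sequencing and that the protein is gone. Stain PEX14 to show peroxisomes remain. If cloning fails, pools with around 90% protein loss are a good alternative.

Challenge the cells, because ordinary medium may reveal little. Try 25 µM phytanic or pristanic acid on BSA for 72 hours, checking viability, and measure both in cells and medium by GC-MS with deuterated standards. Expect poorer clearance of these branched fatty acids, with little change in palmitate oxidation (mostly mitochondrial) or C26:0 (mostly handled by ABCD1). Use one serum lot throughout, since its fatty acid content varies.

Run three independent experiments at matched confluence, normalizing to protein. I'd believe a change that appears with both guides and reverses with modest ABCD3 re-expression.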